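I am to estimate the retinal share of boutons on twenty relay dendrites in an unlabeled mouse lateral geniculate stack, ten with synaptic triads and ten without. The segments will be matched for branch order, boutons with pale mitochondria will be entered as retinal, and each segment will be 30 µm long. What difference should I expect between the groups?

Anyone's first worry would be that inputs change along the dendritic tree, but matching branch order covers that.

What bothers me more is that one character is enough to earn the name. Such a test is only as exclusive as the range of alternatives it was tried against. I remember that a supposedly specific PCR for the fungus Verticillium dahliae can also give its band with a similar species, for reasons unknown, so the intended fungus is recorded too often.

My similar species is the F2 bouton, an interneuron's dendritic terminal. I'd expect very roughly a quarter of inputs to be pale on triad-bearing dendrites, and under a tenth on the others. But every triad includes an F2 bouton, so mistakes would collect in the first group and exaggerate the gap. Labs don't all find the same overlap, and I have no correction factor, so I need to measure it here.

Pallor can't establish retinal origin, and adding a size rule won't rescue it, because F2 boutons are similarly large. I'll examine every pale or ambiguous bouton's entire surface, calling it F2 if it both receives and makes synapses. I'll trace the rest to weed out interneuron parents. For each group I'll report R/N to (R+U)/N, where R candidates pass, U remain unresolved, and N counts all boutons.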